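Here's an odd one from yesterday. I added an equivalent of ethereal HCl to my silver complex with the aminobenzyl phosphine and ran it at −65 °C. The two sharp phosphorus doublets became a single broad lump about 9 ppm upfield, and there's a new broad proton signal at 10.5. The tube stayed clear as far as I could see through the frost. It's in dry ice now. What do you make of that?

My best bet is that you protonated the amine and kept silver on phosphorus. If you started from the chloride, the added chloride probably gave a soluble ammonium/P–AgCl2⁻ zwitterion, which fits the upfield shift and clear tube. The 10.5 signal fits an ammonium NH. Your two doublets were presumably the silver-107 and silver-109 couplings, and broadening alone doesn't mean silver is lost. Partial ligand release is still possible, and a clear-looking cold tube doesn't exclude fine AgCl.

Keep it cold and dark, and try these in order:

1. Wipe the tube with isopropanol and quickly check for haze or sediment against a torch.
2. In a precooled probe, warm to −60 and then −50 °C with proton decoupling. A broad doublet with reduced silver coupling would show binding, while a separate singlet suggests released ligand. Go no warmer, as it may decompose, and your ligand's window may differ. If nothing resolves, try −85 to −90 °C, if the solvent allows.
3. Run it without proton decoupling. Protonation at phosphorus would give a doublet of roughly 500 Hz. Silver coupling can be the same size, but survives decoupling.
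4. Compare it with free ligand plus one equivalent of HCl at the same temperature. A matching shift points to demetallation, while a clearly different one supports binding.
5. Add an equivalent of triethylamine cold. Recovery of the doublets shows reversibility, although leftover chloride may prevent it.

For the next attempt, stay with HCl, since triflic acid and probably HBF4 risk precipitating AgCl. A parallel tube with tetrabutylammonium chloride alone will show how much of the change is due to chloride.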